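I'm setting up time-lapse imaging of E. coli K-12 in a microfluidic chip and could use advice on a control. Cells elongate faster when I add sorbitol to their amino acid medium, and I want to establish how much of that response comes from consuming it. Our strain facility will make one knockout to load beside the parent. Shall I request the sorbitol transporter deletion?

Request an in-frame deletion of srlD, encoding sorbitol-6-phosphate dehydrogenase, provided your genome has no likely substitute. Sorbitol may enter through other phosphotransferase systems, so a transporter mutant could still accelerate and mislead you into ruling out consumption. Validate the block with a three-day culture on sorbitol alone, alongside parent and carbon-free controls. Then image the mutant with and without sorbitol. Any slowing indicates sensitivity, possibly from sugar phosphate buildup, and widens the gap between strains. Try less sorbitol, and report any remaining inhibition separately from the parent's gain.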